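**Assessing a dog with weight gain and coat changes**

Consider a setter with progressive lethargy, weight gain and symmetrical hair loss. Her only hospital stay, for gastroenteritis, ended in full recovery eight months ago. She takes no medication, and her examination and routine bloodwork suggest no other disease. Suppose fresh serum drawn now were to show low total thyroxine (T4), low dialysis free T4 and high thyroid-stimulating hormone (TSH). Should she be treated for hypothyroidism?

During acute illness, hospitalised dogs with low total T4 can have low dialysis free T4 even though their thyroids are normal. Laboratories vary in how often they see this, so a sample taken in those circumstances calls for a look at the local figures and a repeat after recovery.

This setter's sample is already a sample after recovery. Her gastroenteritis ended months ago, and neither another illness nor a drug offers a competing explanation. Her results can therefore be read in the ordinary way. Low total and free T4 indicate inadequate thyroid hormone, while high TSH shows the pituitary responding to the shortage. Together with typical signs, they support primary hypothyroidism, and waiting would only delay relief.

Management is routine. Record her weight and coat condition as a baseline, and explain to the owner that energy usually returns within weeks, whereas hair takes months. Diagnose hypothyroidism, start levothyroxine at the product's recommended dose, and arrange a review in four to eight weeks with total T4 measured four to six hours after dosing.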